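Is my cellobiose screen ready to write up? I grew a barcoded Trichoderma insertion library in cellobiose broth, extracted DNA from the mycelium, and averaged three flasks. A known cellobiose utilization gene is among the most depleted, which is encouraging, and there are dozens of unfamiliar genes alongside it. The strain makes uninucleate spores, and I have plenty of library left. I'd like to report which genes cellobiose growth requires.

Plot each flask's gene scores against the others first. A strong positive control can show up even when overall correlation is around 0.1, as can happen with submerged mycelium. Your unfamiliar hits remain provisional.

I would repeat the screen from spores to spores on agar, aiming for around 0.6. Sporulation packages nuclei into units you can mix, although nobody has proved that this explains the benefit. Evidence is sparse, so verify the agreement and your control gene on a few plates.

Take a time-zero sample of freshly revived conidia. Inoculate replicate minimal plates containing 1% cellobiose, alongside 1% glucose controls. Once the next generation matures, wash it off, mix each replicate well, and sequence.

For every gene, take the mean log2 fold change in its barcodes' relative abundance. Accept it only if that is below −1.5 and more than three standard errors below zero, relative to both time zero and glucose. Mutants that merely make few spores should fail the second comparison. Retest individual mutants, favoring genes with multiple insertions or support from both formats.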